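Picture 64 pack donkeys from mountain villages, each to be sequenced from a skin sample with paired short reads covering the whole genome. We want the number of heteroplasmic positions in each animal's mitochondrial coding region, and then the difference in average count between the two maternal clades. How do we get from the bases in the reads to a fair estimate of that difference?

Start with one position. If n accepted reads cover it and m carry the minor base, we call it mixed when m/n is at least 0.15. An animal's count is the number of such positions.

Both m and n include only reads that the aligner placed there and the filters kept. Aligners favor reads resembling the reference, so we can write:

observed count = true count + E(animal, reference),

where E is the net error. The true count has no reference term, because choosing a file cannot alter an animal's mitochondria.

In donkeys, the same reads give far more mixed sites against the other clade's reference than against their own, in either direction, despite high depth and strict filters. That increase must belong to E. Possible sources are reads from nuclear copies of mitochondrial DNA and alignment or calling errors at divergent sites.

Now subtract the clade averages:

observed difference = true difference + (mean E in A − mean E in B).

The standard reference, NC_001788, belongs to Clade B. Using it for everyone inflates the error in A, and adding animals cannot average that away. Moving everyone to a Clade A reference merely shifts the excess to B. Each clade needs its own reference, which gives this procedure:

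1. Map to NC_001788 with BWA-MEM. Discard duplicates and quality-failed reads, keeping properly paired primary alignments with mapping quality above 30.
2. Build consensuses in ANGSD with minimum base quality 20 and depth 5.
3. Assign clades from a coding-region tree.
4. Remap Clade A animals to MK982180 with identical settings.
5. Count coding positions where m/n is at least 0.15.

This largely removes the apparent clade difference. For the 64 pack donkeys, report the Clade A mean on MK982180 minus the Clade B mean on NC_001788.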